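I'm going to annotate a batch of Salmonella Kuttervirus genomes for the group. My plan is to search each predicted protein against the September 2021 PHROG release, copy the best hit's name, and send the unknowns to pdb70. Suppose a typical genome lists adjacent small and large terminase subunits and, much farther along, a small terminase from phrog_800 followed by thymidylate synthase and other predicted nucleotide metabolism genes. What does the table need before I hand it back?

Two small terminases stand out, because one is normal. A strong score shows family membership without validating the family's name, and searching only unknowns would leave this protein unexamined. I'll compare the distant copy's profile with pdb70, inspect the coverage and read its neighbors. In this arrangement, phrog_800 matches deoxynucleoside kinases of known structure and sits with nucleotide metabolism genes, so its terminase label is probably wrong. The adjacent pair already covers packaging. Once I see that broad kinase match, I'll enter "putative deoxynucleoside kinase" and record the original label, release and evidence.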